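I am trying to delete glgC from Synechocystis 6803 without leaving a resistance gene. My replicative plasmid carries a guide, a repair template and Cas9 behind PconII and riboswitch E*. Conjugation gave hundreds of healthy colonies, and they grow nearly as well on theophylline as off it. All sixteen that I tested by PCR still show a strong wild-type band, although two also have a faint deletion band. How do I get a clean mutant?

Rebuild the expression cassette before screening more colonies. Easy transformation shows that leak is tolerable, but it says nothing about whether induction supplies enough Cas9 for about twenty chromosomes per cell. Your slight killing and mixed bands suggest that it does not, which is the usual weakness of PconII designs.

1. Drive untagged Cas9 with Ptrc, followed by its 5′ UTR, the constant region and riboswitch B. The strong promoter supplies output while the tight switch protects transformants. Riboswitch C is a poor substitute, because it leaks despite its low output.
2. Keep donor arms near 350 bp, and include PnrsB controlling MazF with an LVA tag.
3. Recover transformants without theophylline. Suspend three fresh colonies separately to OD730 0.2, and plate fivefold dilutions on 0 and 0.25 mM theophylline.
4. After 10–14 days, test green survivors for loss of the wild-type band. Restreak mixed ones on inducer.
5. Plate on nickel and confirm plasmid loss.

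This design has been tried at few loci. If killing stays slight, suspect the guide or escape mutations.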